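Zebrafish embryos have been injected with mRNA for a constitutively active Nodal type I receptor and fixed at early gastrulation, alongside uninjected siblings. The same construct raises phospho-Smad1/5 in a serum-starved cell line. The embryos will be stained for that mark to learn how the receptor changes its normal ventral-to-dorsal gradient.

Start with the ventral signal, E, made by native BMP receptors. The injected receptor contributes D directly, but may occupy shared type II receptors, leaving only a fraction f of E. Staining therefore reports S = fE + D, and the change is D − (1 − f)E.

Starved cells have E near zero, so they reveal only D. Ventral cells fall below normal whenever (1 − f)E exceeds D.

To raise f, co-inject the shared type II receptor, and also inject it alone. Recovery supports sequestration, although D could have risen too.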